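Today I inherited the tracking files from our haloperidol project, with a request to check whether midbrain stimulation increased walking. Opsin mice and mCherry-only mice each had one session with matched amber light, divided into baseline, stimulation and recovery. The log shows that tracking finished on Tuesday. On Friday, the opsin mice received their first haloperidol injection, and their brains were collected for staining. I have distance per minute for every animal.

These distances come from mice experiencing both light delivery and, where opsin is present, neural stimulation. Had haloperidol been on board, it might have changed their reaction to the flashes, and I would need equally drugged mCherry mice to separate the two.

But the first injection came three days after tracking ended. Both groups were drug-free when measured, so the existing controls apply.

I will calculate each animal's stimulation-minus-baseline change and compare the group means, with a confidence interval. A reliably larger increase in opsin mice will mean that stimulation increased walking.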